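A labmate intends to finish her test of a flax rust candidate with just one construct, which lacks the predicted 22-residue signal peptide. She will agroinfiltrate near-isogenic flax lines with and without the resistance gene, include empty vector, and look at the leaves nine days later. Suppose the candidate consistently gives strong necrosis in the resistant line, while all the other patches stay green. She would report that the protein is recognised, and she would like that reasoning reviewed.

She should report recognition on the strength of that construct. The choice of N-terminus causes trouble when a candidate is rejected for giving little or no response, because in flax a genuine rust effector can fail either as its predicted mature form or at full length. Here the construct would be giving strong necrosis, so it evidently keeps the residues it needs and accumulates well enough. The green control patches tie that response to the candidate and the resistant line. She can write up the result as planned.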